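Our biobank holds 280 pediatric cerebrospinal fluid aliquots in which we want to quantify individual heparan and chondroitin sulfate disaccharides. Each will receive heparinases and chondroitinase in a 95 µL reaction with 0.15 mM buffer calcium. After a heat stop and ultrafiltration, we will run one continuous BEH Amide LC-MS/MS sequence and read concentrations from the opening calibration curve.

A hasty analysis could overstate late samples by counting neighboring isomers together. Equal masses require chromatographic separation, calcium survives heating and filtration, and BEH Amide reportedly loses that separation quickly unless such digests contain EDTA. Hence, chelate after digestion and before heating, aiming for an excess at 2.5 mM. Conservation of EDTA gives added volume = 95 × 2.5/(50 − 2.5), or 5 µL of 50 mM stock. Filter through regenerated cellulose to avoid PEG-like leachates from polyethersulfone or polypropylene plates. The mechanism is unproven, so verify resolution with interspersed pooled controls.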